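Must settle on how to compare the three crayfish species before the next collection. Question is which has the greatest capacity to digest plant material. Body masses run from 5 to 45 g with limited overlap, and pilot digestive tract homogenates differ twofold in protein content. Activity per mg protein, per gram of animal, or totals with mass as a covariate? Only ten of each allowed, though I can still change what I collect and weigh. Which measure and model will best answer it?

Use total activity per digestive tract, with body mass as a covariate. Totals best represent capacity, whereas activity per mg protein would be distorted by your twofold protein difference, and activity per gram assumes direct proportionality to mass.

Fit log(total activity) = species + log(body mass), then compare adjusted means, with Tukey confidence intervals, at a mass all three species share. Check for unequal slopes, although ten per species will only reveal large differences.

The biggest improvement is collecting overlapping sizes, because otherwise the model cannot reliably separate species from size.

- Aim for the same range in each species, perhaps 15 to 25 g, using intermoult animals with similar sex ratios.
- Hold them on one diet for a week or two, then fast them equally, say for 48 hours.
- Record blotted mass with and without claws, carapace length and hepatopancreas mass. Use claw-free mass if claw sizes differ much.
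- Assay hepatopancreas and gastric fluid, recording full volumes so you can calculate and sum their totals.
- Make cellulase the primary outcome, with xylanase and amylase in support, under common assay conditions.

If sizes cannot overlap, report totals at each species' typical mass and acknowledge that species and size are confounded. Activity per gram of hepatopancreas is a useful secondary measure, showing whether an advantage comes from a larger or more active gland.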